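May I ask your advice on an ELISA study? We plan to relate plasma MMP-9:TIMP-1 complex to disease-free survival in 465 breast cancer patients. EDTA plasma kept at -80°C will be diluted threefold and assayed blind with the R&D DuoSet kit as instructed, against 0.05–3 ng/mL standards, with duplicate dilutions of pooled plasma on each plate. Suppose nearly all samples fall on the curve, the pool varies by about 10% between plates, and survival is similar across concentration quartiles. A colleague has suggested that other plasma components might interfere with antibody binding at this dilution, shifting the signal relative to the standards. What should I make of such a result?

Let's sketch what your colleague's concern would do to the data. Threefold-diluted plasma differs from the standard diluent, so it could suppress or enhance the signal. The pooled sample wouldn't reveal that, because it can be consistently biased on every plate.

Now we follow that bias into the survival analysis. Suppose plasma lowers every reading by 30%. The concentrations are wrong, but every patient keeps the same rank and stays in the same quartile, so the survival curves are identical. The same holds for any shared distortion that preserves order. It matters when we quote absolute concentrations or transfer a cutoff to another assay.

Interference that differs between patients is the version that could matter. Heterophilic antibodies, for example, can give occasional falsely high readings. To erase a substantial survival gradient, though, such effects would have to scramble many of the 465 patients across quartiles. A few affected samples wouldn't do that, and with one plasma type and a uniform dilution, we have no particular reason to expect widespread scrambling. Dilution linearity and spike recovery in several individual plasmas would be a reasonable way to document this.

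We can size up the 10% plate variation similarly. It will swap some patients near quartile boundaries and slightly weaken an association, but provided patients span a few-fold range, it will rarely exchange high and low values. Nearly all samples being on the curve also argues against a floor or ceiling hiding differences.

We should take the result at face value: plasma MMP-9:TIMP-1, as measured here, shows no evident association with disease-free survival in this cohort. A general matrix shift doesn't explain that away. We'd report hazard ratios with confidence intervals, including concentration as a continuous variable and adjusting for established prognostic factors, because the number of events determines how small an effect we can exclude.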